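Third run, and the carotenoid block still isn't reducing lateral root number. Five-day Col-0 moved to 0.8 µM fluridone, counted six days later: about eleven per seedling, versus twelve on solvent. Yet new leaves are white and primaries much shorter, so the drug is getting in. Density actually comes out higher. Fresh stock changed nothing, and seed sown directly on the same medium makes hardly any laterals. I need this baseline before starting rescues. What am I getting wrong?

You're most likely adding together two opposite effects. Fluridone increases lateral number on the pre-existing root, apparently through a temporary rise in auxin, and sharply reduces it on new growth. The total can therefore barely move, and the higher density needn't just reflect shorter primaries. Directly sown seedlings have no pre-existing root to respond.

Next time, mark each root tip at transfer, scan daily and score above and below the mark separately at three to four days, using about twenty seedlings per treatment across three plates. Keep 0.8 µM. I'd expect more laterals than solvent above the mark and far fewer below it. Use both counts as your rescue baseline, since a rescue could leave the total unchanged, and record both lengths too. If you have transfer-day scans, you can check this today.

The new segment may be too short or young to show emerged laterals. To separate delayed emergence from missing sites, clear some roots and count primordia. You can also cut off the root tips in both groups on day six and recount three days later, though cutting itself stimulates auxin-driven branching.

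If there is too little new growth to score, transfer at three days or try 0.2 and 0.4 µM. Direct sowing is the fallback, though it misses the induction, and those seedlings are sicker, so rescues will be harder to interpret.

Among your rescues, try 20 µM retinal, a carotenoid derivative that can reverse both branching changes. Score its rescue of elongation by day two, as that fades.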